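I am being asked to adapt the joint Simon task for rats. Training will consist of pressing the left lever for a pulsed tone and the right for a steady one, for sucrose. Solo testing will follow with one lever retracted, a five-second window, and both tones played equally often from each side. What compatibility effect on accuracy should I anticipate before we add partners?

The test makes abstaining correct for the first time in these subjects' training. A learner who has only ever chosen between actions may just use the surviving one, and then the proportions of trial types determine the result.

A rat pressing after every tone would score 50% from either speaker. I would record no solo effect, and be tempted to call any later paired effect social. The primate evidence for this is mixed, and I can only suspect it in rats.

I may well get zero, then, but it could be purely arithmetical unless they withhold selectively. I will compare each rat's pressing rates for the two tones first. If both are near 100%, I will train go/no-go from a central speaker, rewarding correct presses and pauses, and lengthening the pause from one second to five. Once they hold 80% across two consecutive 40-trial blocks, I will restore the side speakers and test whether the effect appears with no partner present.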